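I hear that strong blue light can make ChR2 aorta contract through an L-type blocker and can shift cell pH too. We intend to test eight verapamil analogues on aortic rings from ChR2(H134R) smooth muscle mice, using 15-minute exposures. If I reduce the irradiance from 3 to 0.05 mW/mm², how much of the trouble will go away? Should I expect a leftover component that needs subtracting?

You should have nothing to subtract, because dim light avoids both artifacts. Below about 0.1 mW/mm², nifedipine abolishes the contraction. The alkalinization, up to about a quarter of a pH unit in isolated aortic cells, comes with several minutes above that level. The remedy works whichever routes the calcium and protons take.

The price is a smaller signal. At 0.05 you will have around a third of maximal force, stable for some 25 minutes, which covers your exposures.

These numbers come from aorta of one H134R line with nifedipine. For a different line or a new rig, record light-response curves with and without 1 µM nifedipine, and take the brightest setting that still gives 95% block as your limit.

Lowering the light will not tell you what an analogue acts on, since drugs aimed at other channels also weaken this contraction. Nor does it guarantee that your compounds are stable in blue light, so check that beforehand.

Run all eight on fresh rings at 0.05 mW/mm² alongside 1 µM nifedipine, and take the active ones on to calcium current recordings.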